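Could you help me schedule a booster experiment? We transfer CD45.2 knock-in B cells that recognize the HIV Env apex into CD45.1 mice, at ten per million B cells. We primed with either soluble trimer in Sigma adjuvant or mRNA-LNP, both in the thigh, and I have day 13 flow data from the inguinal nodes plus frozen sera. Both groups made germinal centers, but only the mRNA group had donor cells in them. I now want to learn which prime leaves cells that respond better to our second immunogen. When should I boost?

Before setting a boost date, repeat the protein prime intraperitoneally and look in the spleen. Apex trimer in Sigma adjuvant can recruit almost no rare precursors from muscle even though the same dose works in the peritoneum. Your present design could leave the booster with nothing to recall. The host germinal centers (GCs) offer little reassurance, since they can form without an intact apex.

1. Test your frozen sera for IgG against the trimer and its epitope knockout. Absent apex-specific IgG argues against a response hiding in other nodes.
2. Transfer cells into a new cohort, confirm their splenic frequency in spare recipients, and immunize 24 hours after transfer.
3. For each mouse, mix 10 μg of trimer in 100 μL of PBS with 100 μL of Sigma adjuvant for at least 25 minutes. Inject all 200 μL intraperitoneally. Include a positive control treated this way at about 100 precursors per million.
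4. Give the mRNA group 10 μg in 100 μL total into the thighs, within approved volume limits. Keep intramuscular protein only as an extra route control.
5. Take spleens after intraperitoneal dosing and inguinal nodes after thigh dosing. Use day 8 for early protein priming, day 13 for comparison, and day 42 for persistence.
6. Calculate donor cells as a percentage of GC B cells, confirming that they bind the antigen probe but not the knockout.
7. Once both primes demonstrably work, use the day 42 data to choose a boost date, and include unboosted mice for each prime.

The eventual result will compare whole regimens, since route, tissue, effective dose, and membrane anchoring all differ. Evidence for this route effect is limited to one trimer and adjuvant in mice, so let your two protein groups show whether it holds for yours.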